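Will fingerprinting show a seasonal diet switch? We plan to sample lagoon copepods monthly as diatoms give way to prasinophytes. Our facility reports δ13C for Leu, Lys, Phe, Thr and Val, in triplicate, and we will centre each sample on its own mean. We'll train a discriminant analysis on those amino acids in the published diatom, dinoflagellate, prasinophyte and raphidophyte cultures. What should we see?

Best answer: Most people would worry about seasonal drift in baseline δ13C, but your centring removes any shift common to all the amino acids.

I'd look instead at your using fewer measurements than the reference cultures offer. Two classes may differ mainly in one variable, and without it a classifier keeps issuing labels that it can barely tell apart. Your list omits isoleucine, and your question concerns the pair that needs it. A real switch could look like no change, or like erratic flipping between months.

These cultures still form four groups without Lys, but without Ile the diatoms and prasinophytes overlap too much for assignment. Ask the facility to add Ile. Before sampling, fit the cultures with six amino acids and with your five, recentring each time, and compare cross-validated confusion for that pair, since no error rate is published for the overlap. If they merge and Ile is unavailable, pool them and leave the switch unresolved.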